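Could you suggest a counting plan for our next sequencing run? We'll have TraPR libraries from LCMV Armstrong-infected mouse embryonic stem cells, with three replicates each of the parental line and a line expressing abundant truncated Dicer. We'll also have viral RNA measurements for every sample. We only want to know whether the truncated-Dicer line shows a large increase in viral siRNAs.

Ordinary 21–23-nt counting will do this job. Extra care is needed when a conclusion rests on a weak LCMV signal, because stem-cell TraPR libraries contain 21-nt terminal reads with a non-templated 5′ G. They may or may not be Dicer products, and in that setting you would count with and without them. You are looking for a large rise in cells with abundant truncated Dicer, which unfiltered counts detect well.

Map 18–32-nt reads to mouse and virus together, keeping the segments complete and allowing soft-clipping. Include up to three clipped bases in read length and count each multimapper once. Sum the viral 21–23-nt reads and express them per million 18–32-nt reads.

Plot the replicates separately, with viral RNA load beside them so that a difference in infection is visible. Make the routine checks for a peak near 22 nt, reads from both strands, and phasing near the ends and across each segment. Then base your comparison of the lines on the unfiltered counts.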